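Dear student,

A rule tuned on one kind of case treats every later case as more of the same. An RNA-folding model trained on diverged relatives, for instance, predicts too many base pairs from identical sequences. It probably still takes conservation as evidence of pairing, although every position now matches. Your proposal brought this to mind.

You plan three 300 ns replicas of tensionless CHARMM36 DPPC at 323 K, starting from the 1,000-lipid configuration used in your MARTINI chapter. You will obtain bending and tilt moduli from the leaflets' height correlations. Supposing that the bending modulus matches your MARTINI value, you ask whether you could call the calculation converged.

Your box was tuned on MARTINI much as that model was on diverged sequences. It presumes that the leaflets move together up to a wavevector qd of about 1.1 nm⁻¹. In CHARMM36 they part at 0.82, leaving just three usable magnitudes for three parameters. A match could easily be accidental, especially as MARTINI's bending modulus should be only slightly higher, by roughly 8%.

You couldn't claim convergence, because a box sufficient for MARTINI is too small here. Please use about 1,800 lipids, and run well past 700 ns if you hope for 5%. Leave qd free beside both moduli, keep at least four magnitudes below 0.9qd, and judge your errors by comparing wavevectors of equal magnitude.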